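A recording pipette leaks a little solution as it approaches a neuron. In rat hippocampal slices, the ATP and GTP in that solution possibly silence synapses before anyone tests them, so clean recordings can show too few connections. More generally, a tool that touches a working system may suppress what it was brought in to detect.

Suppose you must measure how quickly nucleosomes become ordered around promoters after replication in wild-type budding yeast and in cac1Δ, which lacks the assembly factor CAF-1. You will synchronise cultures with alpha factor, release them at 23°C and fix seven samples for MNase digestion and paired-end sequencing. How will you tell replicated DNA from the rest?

New DNA has to be marked as it is made, which puts the marker inside the process under study, where it can interfere. Try matching the obvious candidate, the thymidine analogue EdU.

| Role | Brain slice | Yeast |
|---|---|---|
| Tool | Pipette solution | EdU |
| Process exposed | Transmission | Replication |
| False conclusion | Few neurons connect | CAF-1 loss stalls S phase |

The analogy cannot tell you which strain is vulnerable. Wild type tolerates 50 μM EdU, but in cac1Δ it can activate the checkpoint and severely impede an otherwise roughly normal S phase. The evidence is qualitative and the cause unknown. Equal doses thus don't guarantee a fair comparison.

Label both strains by density, which leaves DNA chemistry unchanged:

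- Grow them with ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate until uniformly heavy.
- Arrest for 90 minutes in heavy medium, then 60 in light.
- Release into light medium without EdU, sampling from about 33 minutes.
- Digest, separate the DNA on CsCl gradients, and sequence both the replicated heavy-light and unreplicated heavy-heavy fractions.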